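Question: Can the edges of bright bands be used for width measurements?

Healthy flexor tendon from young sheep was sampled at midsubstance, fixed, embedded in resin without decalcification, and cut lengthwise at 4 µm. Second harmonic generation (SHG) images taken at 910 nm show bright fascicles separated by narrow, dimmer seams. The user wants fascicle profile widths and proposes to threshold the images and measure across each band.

Answer: Yes, ordinary segmentation suits these images. Bright borders become misleading in thin, undecalcified sections of forming lamellar bone. There, deep osteoid can give more SHG than the mature bone next to it, possibly through attenuation by mineral, and the visible edge lies beyond the mineralization front. Healthy tendon midsubstance contains neither osteoid nor mineralized matrix. Although the processing is the same, there is no such front to misplace, and mapping mineral would add nothing.

Procedure: Confirm the pixel calibration and make sure the fascicles are not saturated. Subtract background measured in empty resin. Choose a threshold that separates fascicles from the seams between them, and apply the same rule throughout. View the outlines over the original image, correcting places where crimp or a knife mark has split one fascicle into pieces. Measure perpendicular to the long axis at regular intervals, avoiding folds and tears.

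Reporting: Average the measurements within each fascicle and then within each animal. Describe them as profile widths, since a lengthwise cut does not always pass through a fascicle's center.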